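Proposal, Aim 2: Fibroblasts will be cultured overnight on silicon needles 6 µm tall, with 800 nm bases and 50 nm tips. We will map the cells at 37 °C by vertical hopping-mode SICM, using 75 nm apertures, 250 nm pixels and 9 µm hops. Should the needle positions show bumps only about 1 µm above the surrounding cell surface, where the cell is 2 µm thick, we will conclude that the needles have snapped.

Review: This equates the highest detected point with the top of a very slender object. A threshold-triggered probe can bypass parts that affect its signal weakly and stop on something broader below.

These walls are within 4° of vertical and probably obstruct little current. A membrane collar could halt the pipette while 3 µm of intact needle protrudes unseen, and the authors would report breakage that never occurred.

Because sharp, steep tips can drop out of vertical scans, short bumps cannot distinguish broken needles from whole ones. Please add scans with the pipette and hopping axis about 33° above the substrate, hopping more than 11 µm, and measure in substrate coordinates. Protruding shafts should then appear if present. As this approach has had little testing, validate it on a known array and confirm breakage by electron microscopy.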